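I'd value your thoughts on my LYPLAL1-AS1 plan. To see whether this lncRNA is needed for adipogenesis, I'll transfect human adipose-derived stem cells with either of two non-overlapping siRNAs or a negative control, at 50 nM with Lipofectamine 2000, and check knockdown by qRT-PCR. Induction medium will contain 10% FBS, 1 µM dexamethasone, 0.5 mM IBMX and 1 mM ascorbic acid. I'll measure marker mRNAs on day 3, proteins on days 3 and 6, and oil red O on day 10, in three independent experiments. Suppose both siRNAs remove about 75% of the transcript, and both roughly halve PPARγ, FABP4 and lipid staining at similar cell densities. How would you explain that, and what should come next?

The first thing I'd ask is whether the siRNAs could be impairing differentiation through something other than their target. At 50 nM, seed-mediated effects are certainly possible for any one duplex. But yours don't overlap, so they would have to hit different unintended transcripts and happen to give the same phenotype, at the same size, with matching knockdown. That is much less likely than a shared effect on the lncRNA. The negative control receives the same lipid and induction medium, and similar cell densities argue against cell loss or poor confluence explaining the weaker staining.

Would a transient knockdown last long enough to matter on day 10? It doesn't have to persist throughout. The adipogenic programme is established in the first few days, when silencing should still be strong, and weaker PPARγ induction then carries through to its target FABP4 and to later lipid storage. Your readouts fit that sequence. A halving is also reasonable with a quarter of the transcript remaining, although it doesn't tell you what complete loss would do.

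The useful questions now concern how the RNA acts. Nuclear and cytoplasmic fractionation or RNA FISH would locate it, and measuring neighbouring LYPLAL1 after knockdown would help distinguish local regulation from action elsewhere. An early time course of C/EBPβ, C/EBPδ and PPARγ would show where the programme first falters. Overexpression would test whether more RNA enhances differentiation, and an siRNA-resistant version would show whether it can act in trans. Cells from additional donors would establish how general the effect is.

I'd conclude that LYPLAL1-AS1 promotes adipogenesis and is needed for full differentiation of these cells under your conditions, probably acting at or before PPARγ induction. I'd go on to localisation and overexpression first, then use RNA pull-down to look for binding partners.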